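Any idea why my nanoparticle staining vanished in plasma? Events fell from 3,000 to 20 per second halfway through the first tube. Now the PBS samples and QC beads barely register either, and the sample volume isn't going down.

You almost certainly have a blockage, probably in the sample probe or line. The volume isn't falling and even QC beads barely register, so sample isn't reaching the laser, and your staining may be fine. Fibrin or particle aggregates from the plasma tube are the likely culprits.

Remove the tube and check that the sheath tank is filled and sealed and the waste isn't full. Backflush or run the unclog routine two or three times. Then run the approved cleaner, typically a tenfold dilution of household bleach, on high for ten minutes, followed by ten minutes of filtered water. If nothing is drawn up, soak the probe in warm water or approved detergent for 15 to 30 minutes and repeat. Weighing a tube of water before and after a few minutes' running will tell you whether flow is back.

If backflushing produces drips but uptake still fails, look for a pressure leak or trapped air. Try a new tube, inspect the tube seal or pump tubing, vent the sheath filter and prime. If it remains blocked, replace the probe or sample line if that is user-serviceable, or call the facility manager or engineer. Resume once beads give their usual rate and CVs and a buffer blank is quiet, since cleaning sheds debris that resembles nanoparticles.

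Before the next attempt, spin thawed plasma at 10,000 g for ten minutes before adding particles. Check whether your buffer contains calcium, which can make citrated or EDTA plasma clot. After staining, dilute at least 1:100 in filtered, calcium-free PBS if counts allow, and pass through a 35 µm strainer. Run beads and PBS samples first, rinse between plasma tubes, and watch events against time to catch a developing clog.

Keep today's samples cold and dark while you clean, and rerun any without strands or clumps. Remake the offending tube and discard its data, as flow may have been unstable before the obvious drop.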